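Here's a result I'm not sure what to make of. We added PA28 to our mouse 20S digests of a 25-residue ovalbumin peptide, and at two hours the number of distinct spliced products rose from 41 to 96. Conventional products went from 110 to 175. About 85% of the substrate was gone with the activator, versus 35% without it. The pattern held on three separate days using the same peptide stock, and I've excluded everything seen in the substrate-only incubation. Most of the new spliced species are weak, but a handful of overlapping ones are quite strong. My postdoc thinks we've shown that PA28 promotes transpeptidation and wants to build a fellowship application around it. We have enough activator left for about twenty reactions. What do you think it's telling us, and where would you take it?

So far, it shows that PA28 speeds up digestion. At 85% versus 35% consumption, more weak products cross the detection threshold and more fragments are available for splicing. The spliced share of identifications rose from 27% to 35%, but that could happen without any change in transpeptidation efficiency.

The deciding experiment is a comparison at matched substrate consumption. First, check those strong overlapping species. If they share a junction, look in the stock's raw data for a deletion or insertion precursor. Its fragments would appear only with enzyme and so escape your substrate-only filter. If you find one, exclude products sharing its junction.

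Then spend two reactions on a pilot and six on three replicate time courses with each of two 20S preparations, if available. Sample PA28 reactions at 0, 10, 20, 40, 60 and 120 minutes, and extend the controls to about eight hours. Plot spliced and conventional peak areas against consumption, using a spiked internal standard. Count products retaining an original substrate end separately from internal ones: they tend to be spliced more often, so a different mix could itself shift the overall share. Keep the remaining activator for an independently synthesised peptide batch and a second substrate, and confirm the strongest hits with synthetic standards.

If the curves overlap, PA28 is simply accelerating turnover. A general rise in spliced relative to conventional signal would support your postdoc, while a few selective increases would suggest altered cleavage preferences. I'd frame the fellowship around whether PA28 changes the spliced repertoire, and run this before claiming a mechanism.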